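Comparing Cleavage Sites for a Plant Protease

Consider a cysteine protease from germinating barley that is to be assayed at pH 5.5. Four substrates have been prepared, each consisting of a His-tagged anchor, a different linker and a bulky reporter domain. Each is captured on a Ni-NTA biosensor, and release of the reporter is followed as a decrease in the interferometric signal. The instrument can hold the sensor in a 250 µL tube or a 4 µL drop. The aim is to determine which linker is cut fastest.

The choice of vessel largely determines whether the slopes can be trusted. Mild acid weakens histidine binding to nickel, so a sensor in a tube sheds uncut substrate, on the order of a few percent each minute. An all-tube assay avoids evaporation but makes even a resistant linker appear to be cleaved. In a drop about sixty times smaller, net shedding essentially ceases. Local rebinding of the tag is the likely, though unproven, reason. The severed reporter has no tag and is lost as usual.

Prepare the baseline, washes and enzyme dilution from a single buffer, and set shaking to 2200 rpm.

1. Establish a 30-second baseline in a 250 µL tube.
2. Load to saturation from a 4 µL drop. A reasonable first trial is 14 µM substrate for 60 seconds.
3. Rinse for 60 seconds in a 250 µL tube. A continuing decline is normal here.
4. Transfer to a fresh 4 µL buffer drop for 30 seconds. The trace should become horizontal, and the offset caused by changing vessels passes before measurement begins.
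5. Exchange the drop for 4 µL of protease.
6. Fit the linear region, typically 2 to 10 seconds.

The rate, in nm/s, is

v = −Δsignal/Δtime − v(blank),

where the blank is also measured in a drop. Drift seen in the tube does not carry over and must not be subtracted.

Linkers should be compared at equal loading and at an enzyme level where rate is proportional to concentration. Digestible blocking proteins and capture antibodies should be avoided. Residual signal represents the bound anchor. Because surface concentration is poorly defined, the assay does not yield Km or kcat.

Drop stability has been examined only briefly, at room temperature in high-salt buffer. Buffer-only and inactive-enzyme runs should therefore confirm flatness for each substrate over the full measurement, with no drop lasting beyond about five minutes. Persistently falling blanks call for another means of capture.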